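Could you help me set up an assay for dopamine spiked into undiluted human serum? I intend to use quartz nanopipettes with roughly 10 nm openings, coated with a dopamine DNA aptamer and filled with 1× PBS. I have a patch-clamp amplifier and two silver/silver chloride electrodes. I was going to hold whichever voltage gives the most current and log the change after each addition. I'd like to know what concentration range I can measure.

Take your signal at +0.5 V, pipette relative to bath, even though less current flows there. That is where this sensor responds to dopamine, and the response holds in undiluted serum. Holding at the high-current, negative polarity could make a good pipette seem dead.

1. Confirm your amplifier's sign convention, then collect full sweeps from −0.5 to +0.5 V throughout.
2. Check each sensor in PBS first. Begin with femtomolar standards, because it responds at femtomolar to picomolar levels there and saturates around 1 nM.
3. Repeat sweeps in unspiked serum to establish the baseline and its drift, then add dopamine in tenfold steps to find the range in serum itself.
4. Calculate 100 × (I − I_baseline)/I_baseline at +0.5 V. Expect a decrease, reaching roughly 10% at saturation. Don't carry that sign over to other targets, as serotonin has the same charge and increases its sensor's current.
5. Put a scrambled-sequence pipette through the same additions.

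Use as your working range the concentrations where the drop at +0.5 V exceeds both drift and the control but has not yet leveled off.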